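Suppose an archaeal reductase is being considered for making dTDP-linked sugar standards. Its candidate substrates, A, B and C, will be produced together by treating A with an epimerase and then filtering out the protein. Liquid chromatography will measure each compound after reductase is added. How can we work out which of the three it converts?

Write the balance for the products, because interconversion drops out of it. For a stable product P made only from B:

P formed = B directly reduced.

For any epimer, however:

loss = direct reduction + net conversion to other epimers + degradation.

If only B is reduced while A and C replenish it, all three can fall although two have zero direct reduction. Such shared decline after filtration is known for one *Campylobacter jejuni* epimerase and protocol with GDP-sugars, so treat it as a possibility here. The balance holds whether the cause is residual epimerase, which is likely but untested, or something else.

The task is therefore to find each product's source. Follow products over time, beginning within five minutes. Compare them and cofactor turnover with a reductase-free control, using free nucleotide to track degradation. Offer A without ever adding epimerase. Products peculiar to the full mixture then point to B or C. To distinguish those, determine configurations and, if possible, generate a subset briefly with a more selective epimerase.

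Accept as substrates only the epimers to which a product is traced.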